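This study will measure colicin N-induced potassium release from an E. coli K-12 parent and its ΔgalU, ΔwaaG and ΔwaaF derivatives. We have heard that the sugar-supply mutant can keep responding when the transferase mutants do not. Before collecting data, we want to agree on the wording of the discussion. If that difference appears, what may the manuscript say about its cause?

Each trace reflects toxin binding and the subsequent steps leading to pore formation, so it does not directly show which sugars a strain carries. We expect ΔgalU to respond almost like the parent in short, low-dose runs, and both transferase mutants to remain at baseline.

Every strain will be compared with its own untreated suspension at the study dose and duration. We will state the difference plainly, and say that the transferase mutants probably fail to respond because colicin N does not specifically bind cores truncated before the first glucose.

We will offer two possible explanations for the gap between ΔgalU and ΔwaaG. The former may retain enough glucose-bearing lipopolysaccharide, or the latter may additionally lose core phosphates or OmpF. We will run a lipopolysaccharide gel and describe any parent-like full-core bands in ΔgalU as support for leakiness. Their absence will not be treated as excluding it.

We will not infer from the ΔgalU response that glucose is dispensable. Our designated negative control will be ΔwaaF, accepted once it matches its untreated cells.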